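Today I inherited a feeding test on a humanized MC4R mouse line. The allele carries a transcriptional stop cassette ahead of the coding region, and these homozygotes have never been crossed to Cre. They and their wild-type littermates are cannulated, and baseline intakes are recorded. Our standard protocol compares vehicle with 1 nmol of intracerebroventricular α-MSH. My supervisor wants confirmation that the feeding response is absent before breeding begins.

Nanomole dosing would worry me if I were claiming normal sensitivity, because abundant agonist can push a weakened receptor to a full response. Then I would pair the lowest dose effective in littermates with one fivefold higher. These mice, however, have an intact stop cassette, and the question is whether function is gone altogether. A strong dose suits that question, giving any remaining receptor a good chance to act. I'll run vehicle and 1 nmol as written, normalize intake to baseline, and compare the treatment effect between genotypes.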